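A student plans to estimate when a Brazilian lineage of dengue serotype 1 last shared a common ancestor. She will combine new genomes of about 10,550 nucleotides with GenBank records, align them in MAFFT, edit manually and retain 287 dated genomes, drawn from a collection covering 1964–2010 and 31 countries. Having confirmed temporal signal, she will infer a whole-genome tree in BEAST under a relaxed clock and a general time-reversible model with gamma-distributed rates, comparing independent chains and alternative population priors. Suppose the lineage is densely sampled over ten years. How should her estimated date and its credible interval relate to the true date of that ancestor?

Her estimate should lie close to the true date, probably within a year or two if the ancestor shortly predates sampling, and her 95% credible interval should be likely to contain it.

Dengue accumulates roughly 7 × 10⁻⁴ substitutions per site per year, or about seven per genome annually. Ten years of dense sampling therefore supplies plenty of dated change near the node of interest, while the wider collection helps anchor the rate. The relaxed clock accommodates rate differences among branches, and agreement among chains and priors would show that the estimate is stable.

Recombination could in principle make a single tree misleading. To move this date much, however, mosaic genomes would need to be common in the lineage or carry long tracts from distant relatives. Dengue recombines only occasionally, and exchange between near-identical local viruses would barely alter branch lengths, so a whole-genome tree is appropriate.

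She should expect an interval a few years wide. It dates the common ancestor of the sampled viruses, which may be later than the lineage's arrival in Brazil.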